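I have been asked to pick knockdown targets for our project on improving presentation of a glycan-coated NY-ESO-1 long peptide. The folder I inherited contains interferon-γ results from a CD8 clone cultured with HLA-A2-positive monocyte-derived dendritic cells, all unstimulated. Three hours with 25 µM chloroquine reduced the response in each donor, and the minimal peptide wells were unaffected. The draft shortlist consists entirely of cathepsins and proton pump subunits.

My whole shortlist hangs on chloroquine having blocked processing. Yet this treatment can also reduce surface HLA-A2, and a generous dose of minimal peptide could keep the clone fully active regardless. Every donor would share that problem.

So I need an HLA-A2 stain before any siRNA. I will reproduce each drug exposure, subtract background, and take the drug-to-vehicle fluorescence ratio within donors. I will also retest minimal peptide at a dose matching the long peptide's response. If both hold steady, this worry largely goes away. If staining falls, I cannot say whether that explains a little of the inhibition or all of it.

Unstimulated cells are also only half the question, because concurrent TLR4 signalling can bring in the proteasome. I will compare epoxomicin, MG132 and cathepsin S inhibition with and without 100 ng/ml LPS during the pulse, trusting only conditions with intact HLA-A2 and viability. Neither effect is widely established, so I must look for myself. Then I will write one shortlist per activation state, including TAP wherever both proteasome drugs inhibit.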